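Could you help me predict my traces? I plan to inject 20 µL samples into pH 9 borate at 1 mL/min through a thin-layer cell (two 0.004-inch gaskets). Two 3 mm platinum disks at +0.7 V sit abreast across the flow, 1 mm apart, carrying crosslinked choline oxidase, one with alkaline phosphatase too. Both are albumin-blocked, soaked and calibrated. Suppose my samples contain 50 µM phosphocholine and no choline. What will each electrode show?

The detail that matters is that your disks sit abreast, so peroxide made at one can reach the other only by diffusing across the stream. Your gaskets give a channel about 0.2 mm deep. If it is roughly 1 cm wide, 1 mL/min means a mean velocity near 8 mm/s, and liquid passes a disk in about 0.4 seconds. In that time peroxide diffuses roughly 30 to 40 µm. Even allowing for slower liquid near the wall, it is swept downstream long before it can cross the 1 mm gap.

The two-enzyme electrode will give a clear anodic peak as the phosphatase releases choline and the oxidase converts it to betaine and peroxide. Expect a rise over a few seconds and a somewhat slower tail, with a height corresponding to 50 µM on your phosphocholine calibration. The oxidase-only electrode will stay essentially at baseline, apart from perhaps a small injection blip, because phosphocholine is not its substrate. The pair should read about 50 µM phosphocholine and no choline.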